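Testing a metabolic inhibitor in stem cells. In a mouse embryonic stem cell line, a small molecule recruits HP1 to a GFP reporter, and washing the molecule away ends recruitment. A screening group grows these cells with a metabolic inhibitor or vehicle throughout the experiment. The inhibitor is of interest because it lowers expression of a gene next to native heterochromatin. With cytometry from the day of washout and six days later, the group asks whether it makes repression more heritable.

A treatment can strengthen silencing at a native locus while weakening it at a tethered reporter. Reduced glucose signaling appears to do so in fission yeast, although the evidence is limited and may not extend to stem cells. The washout sample must therefore be examined first.

Define off cells using the 99th percentile of a GFP-negative line. Compare the inhibitor's full distribution with those of silenced vehicle-treated cells and unrecruited cells. When the treated and vehicle baselines agree, retention is the day-six off fraction divided by the washout off fraction. Compare it over population doublings too, since an inhibitor that slows division can mimic persistence.

When they disagree, the supported finding is altered initial silencing, and heritability remains unknown. The same ratio would compare cells released from different chromatin states, and it becomes erratic when few start off.

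A reasonable, unvalidated follow-up is to sort any distinct off population before washout, assess H3K9 methylation by ChIP, and culture it with and without continued recruitment. The result describes that subset alone.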